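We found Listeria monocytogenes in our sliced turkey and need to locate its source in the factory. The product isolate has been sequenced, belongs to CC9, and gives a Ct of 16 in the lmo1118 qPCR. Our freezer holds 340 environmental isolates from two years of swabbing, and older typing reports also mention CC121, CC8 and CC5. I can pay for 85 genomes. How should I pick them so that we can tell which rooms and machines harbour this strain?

Exclude an isolate only when it clearly types as another CC. The lmo1118 gene can be present in some members of a clone and absent from near-identical ones, probably through deletion by flanking insertion sequences. Although your product isolate amplifies, discarding negatives could hide the machine you are looking for.

1. Rank CC121, CC8 and CC5 by frequency in your records, and check any existing CC9 genomes for marker loss.

2. Calibrate each assay on known positive and negative isolates at similar DNA input, such as 5–15 ng per reaction. Set the cutoff just above the early cluster of true positives. Wrong-CC signals can come several cycles later and still pass a published cutoff, so call intermediate values unassigned.

3. Run the CC9 assay on all 340 and keep the positives.

4. Test the negatives for the other CCs one at a time, commonest first, removing only clear positives.

5. Confirm that the remainder are L. monocytogenes and reserve genomes for them. Allow a few more for isolates assigned elsewhere, to verify your exclusions.

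6. Spread the rest of the budget over CC9 positives from different places and dates. If 85 is too few, sample both positives and unassigned isolates, and report unsequenced candidates as unresolved.

7. Call matches by genome-wide distance to the turkey isolate, whatever their marker result.

Then estimate the fraction of CC9 that the assay missed as Uf/(P + Uf). P counts marker positives, U counts unassigned isolates, and f is the fraction of sequenced unassigned isolates that are CC9. Look for lmo1118 in the missed genomes to separate deletion from PCR failure, using reads because the region can assemble poorly.

Your loss rate may be negligible or substantial. Evidence for high rates is limited to one clone, so rely on your own estimate. Expect the extra assays to save less sequencing if many unexpected CCs turn up.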